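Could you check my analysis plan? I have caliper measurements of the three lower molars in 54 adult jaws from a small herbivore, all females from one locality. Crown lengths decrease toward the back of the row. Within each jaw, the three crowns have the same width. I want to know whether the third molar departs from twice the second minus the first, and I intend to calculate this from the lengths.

Molars form from front to back, and the inhibitory cascade model holds that earlier teeth restrain later ones, producing rows in which M3 = 2M2 − M1. Each finished crown has both a length and a width. When width changes along the row, length and area can place the third molar on opposite sides of that prediction.

Your crowns share one width within each jaw, so this cannot happen. Each estimated area is the length multiplied by the same number, which cancels when you divide by the first molar. Length and area give identical ratios and deviations, and you can go ahead with lengths.

Calculate D = (M3 − 2M2 + M1)/M1 for every jaw and bootstrap a 95% interval for the mean. An interval above zero indicates a larger third molar than predicted, one below zero indicates a smaller one, and one spanning zero shows no clear departure. Then fit M3/M1 against M2/M1 by reduced major axis and compare the line with slope 2 and intercept −1.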